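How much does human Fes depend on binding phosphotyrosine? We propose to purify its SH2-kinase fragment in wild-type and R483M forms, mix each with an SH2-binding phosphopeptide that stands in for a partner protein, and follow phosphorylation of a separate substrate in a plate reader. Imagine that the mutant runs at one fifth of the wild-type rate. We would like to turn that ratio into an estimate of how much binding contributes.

Start with what produces a rate. At fixed substrate and ATP concentrations, write v = E × a × b. Here E is enzyme concentration, a is activity per enzyme with an empty SH2 pocket, and b is the factor by which ligand changes that activity. We leave b unknown, since stabilisation of active Fes by ligand is still a hypothesis.

At equal E, the measured ratio is:

v(mutant)/v(wild type) = [a(mutant)/a(wild type)] × [b(mutant)/b(wild type)].

R483M cannot bind phosphotyrosine, so its b should be 1. A ratio of 0.2 could then mean equal a values and fivefold stimulation of wild type. It could equally mean no stimulation and a fivefold lower a. Crediting binding silently assumes that a is unchanged.

That assumption is unsafe because a depends on the SH2 domain pressing against the kinase domain. In the isolated SH2 domain, without ligand, R483M displaces the amide signals of G463 and E469, both on that surface. The displacement may signal a weakened contact, or it may be harmless. The procedure follows from needing to test a separately.

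1. Locate the mutation's reach. Acquire ¹H-¹⁵N HSQC spectra of both ¹⁵N-labelled SH2 domains under identical, ligand-free conditions, and project the residue-by-residue differences onto the active interface. This locates changes but gives no value for a.

2. Remove other sources of rate differences by matching enzyme concentration and activation-loop phosphorylation. Include G463V, which loses activity while retaining binding, as an interface control.

3. Force b to equal 1 by omitting the phosphopeptide and using a short unprimed substrate. The ratio of initial rates now gives a(mutant)/a(wild type) directly, making this the decisive measurement.

4. Repeat with the phosphopeptide, which must not itself be a substrate. For each active enzyme, b = v(with ligand)/v(without ligand).

Report wild type's b as the effect of ligand in this assay. If step 3 gives a ratio clearly below 1, set R483M aside as a test of binding alone and try another pocket substitution first.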